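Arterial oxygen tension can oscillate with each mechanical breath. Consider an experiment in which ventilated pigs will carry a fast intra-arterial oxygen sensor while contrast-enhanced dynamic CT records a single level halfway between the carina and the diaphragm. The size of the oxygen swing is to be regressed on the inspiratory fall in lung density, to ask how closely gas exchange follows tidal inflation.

The regression inherits any bias in the density swing. Pig lung imaged this way is denser cranially, so caudal motion probably damps the recorded fall. Because reports from different laboratories conflict, examine a few animals first. During ventilation, acquire your slice and both 5 mm neighbours together, compare mean densities by breath phase and injury group, and follow a landmark. Regress oxygen swings on the uncorrected fall, identified as a fixed-plane quantity. Treat that fall as likely to understate the tissue's change only when density increases cranially and the landmark shifts caudally.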